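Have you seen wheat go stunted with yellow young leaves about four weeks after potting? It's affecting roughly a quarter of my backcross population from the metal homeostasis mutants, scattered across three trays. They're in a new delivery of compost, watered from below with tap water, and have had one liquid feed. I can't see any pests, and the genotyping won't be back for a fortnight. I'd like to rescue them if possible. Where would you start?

I'd start by treating it as iron deficiency, which fits yellow young leaves. A scattered quarter suggests homozygous mutants struggling with iron supply or excess zinc in the new compost. That ratio fits a selfed backcross generation, but is less telling in a direct backcross.

Tag and photograph the affected plants, and save a young leaf from each and from green neighbours for mineral analysis. Paint a few yellow leaves with 0.05% ferrous sulphate plus a drop of wetter. Greening within a week confirms iron shortage. Since rescue matters, also drench now with 50 to 100 µM Fe-EDDHA, repeat weekly, and pause feeds containing zinc.

The next suspect is wet or alkaline compost, made worse by hard tap water. Empty the trays, knock out a few plants and check the pH. Brown roots suggest waterlogging, while a pH above 7 calls for rainwater or deionised water. Uniformly pale young leaves that ignore iron suggest sulphur shortage, so try magnesium sulphate at 1 g per litre.

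If new growth is no better in ten days, repot into the old compost or a low-zinc loam. Keep the green siblings too, as many should carry the alleles. If genotyping shows any full MTP1 knockouts, promptly wash their roots and move them to sand and perlite with a feed containing only 0.005 µM zinc, because even loam can supply enough to sterilise them.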